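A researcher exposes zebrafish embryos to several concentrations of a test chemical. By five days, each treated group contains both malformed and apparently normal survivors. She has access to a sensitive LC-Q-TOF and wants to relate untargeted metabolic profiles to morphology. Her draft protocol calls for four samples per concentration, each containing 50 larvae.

**Question 1. What would her draft prevent her from seeing?**

She could not connect any profile to a phenotype. Malformed larvae can be metabolically distinct, while their normal-looking neighbors can resemble controls. Each tube would report an average of the two.

**Question 2. What should go into each tube instead?**

She should use one larva, scored before freezing, and analyze 8–12 per condition across the range of appearances. Each is freeze-dried, bead-milled in 500 µL of 80% isopropanol and centrifuged. At this age, that extract can deliver as many quality-filtered features as one made from ten animals. Her only pool should be a technical reference of spare controls, diluted to one larva equivalent.

**Question 3. How can she tell whether this works on her instrument?**

Results differ among labs, so she should pilot one, two and ten larvae and count features after filtering. Equal counts do not guarantee the same metabolites or precision, so she should inspect those too. Clear losses justify pooling, and are likelier with younger embryos, weaker instruments or scarce targets.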